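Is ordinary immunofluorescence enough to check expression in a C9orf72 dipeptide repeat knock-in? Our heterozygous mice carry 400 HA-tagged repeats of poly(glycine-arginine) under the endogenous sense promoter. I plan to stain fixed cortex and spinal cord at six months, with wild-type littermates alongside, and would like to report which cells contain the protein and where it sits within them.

Yes, go ahead. The case that calls for an immunoassay on denatured lysate is poly(proline-arginine), which can be expressed in this knock-in design yet remain invisible to both tag and repeat antibodies on sections. Your mice make poly(glycine-arginine), which stains clearly for HA and appears in neuronal cytoplasm. Use anti-HA 3F10 at 1:100 with a neuronal marker and a nuclear counterstain. Image both genotypes at identical settings, and report expression and location from the specific signal above wild type.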